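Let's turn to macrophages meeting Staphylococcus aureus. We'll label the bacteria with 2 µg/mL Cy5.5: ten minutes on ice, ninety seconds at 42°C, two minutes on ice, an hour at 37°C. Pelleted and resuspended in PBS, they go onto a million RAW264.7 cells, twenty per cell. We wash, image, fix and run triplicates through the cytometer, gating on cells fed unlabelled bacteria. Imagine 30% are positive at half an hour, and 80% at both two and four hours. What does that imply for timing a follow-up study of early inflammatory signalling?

The dye travels with the bacteria, so a macrophage scores positive once it carries enough of them to cross our gate. We are therefore measuring the fraction of cells associated with bacteria, which is rising at half an hour and has levelled off by two hours. Cells that are already positive may still be taking up more.

We might wonder whether some bacteria are merely stuck to the surface, since the cytometer counts those too. That would matter if we wanted an engulfment rate. Here we want to know when the cells meet their stimulus, and receptors such as TLR2 begin signalling at the surface, so bound bacteria count as an encounter.

Because MAP kinase and NF-κB activation follow within minutes to tens of minutes of contact, we should concentrate on the first two hours. We'll sample at 0, 15, 30, 60 and 120 minutes, remembering that the earliest lysates include many cells yet to meet a bacterium. Four hours is useful for secreted cytokines, but adds no more positive cells.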